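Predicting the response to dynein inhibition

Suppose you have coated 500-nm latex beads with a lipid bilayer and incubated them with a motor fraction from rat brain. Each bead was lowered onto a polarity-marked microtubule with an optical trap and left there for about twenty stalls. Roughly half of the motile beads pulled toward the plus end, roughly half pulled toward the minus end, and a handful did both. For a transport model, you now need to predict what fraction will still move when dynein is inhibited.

The prediction depends on how many minus-directed beads also carry kinesin, which these records cannot tell you. Less than a tenth of such a bead's surface is within reach of the microtubule. Engaged motors and the coverslip probably hinder rotation, so twenty stalls amount to one look at one patch. You might predict that half the beads will stop when nearly all could keep moving.

First establish what the beads carry, counting each placement as one trial.

1. Hold a bead on the microtubule, allow about 45 seconds for activity, and note the direction of several stalls.
2. Raise it clear of both microtubule and coverslip.
3. Turn the trap off briefly and watch the bead as it tumbles. This lets a different patch face the track.
4. Recapture that bead and record on the same microtubule.
5. Repeat, scoring it as carrying both motors once it has stalled clearly in each direction.

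To decide when to stop, estimate p, the chance of a plus-directed placement, from the one-way first placements. For similar beads and independent trials, the chance of overlooking one motor in n active placements is pⁿ + (1−p)ⁿ. Here p is near 0.5, so six placements bring that risk below 5%. If all beads carry both motors, a fraction 2p(1−p), about half, should reverse at the first retest. Separate populations would give no reversals. Keep the diameter fixed, because larger beads can reverse more readily by themselves.

Your predicted motile fraction is the share carrying kinesin, whether alone or with dynein. Test it with an inhibitor such as ciliobrevin, which leaves kinesin free to pull. Tug on any arrested beads with the trap, since a bead locked to the track says nothing about whether kinesin is present.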